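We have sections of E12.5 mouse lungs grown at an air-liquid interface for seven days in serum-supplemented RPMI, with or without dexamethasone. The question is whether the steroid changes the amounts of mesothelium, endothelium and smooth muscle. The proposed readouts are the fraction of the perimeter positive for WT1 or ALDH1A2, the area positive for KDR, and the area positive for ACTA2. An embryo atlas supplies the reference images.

The seven days outside the embryo matter most, because the atlas describes uncultured tissue. Consider what produces a stained border. Cells must be present, they must express the marker, and the stain must detect it. Ignoring misplaced signal, we can write:

Stained fraction ≈ fraction covered by cells × fraction of those expressing the marker × detection efficiency.

Staining therefore measures coverage only when the last two terms approach one. Uncultured E14.5 lung, processed in the same run, checks detection. Expression, however, can change with culture alone. Both WT1 and ALDH1A2 can become unfaithful, so pooling them does not rescue the equation, and a low value cannot establish missing cells.

It follows that each marker needs validation in independent, untreated day-seven explants. Unless these show a reproducible outline, omit the perimeter calculation on every surface and record mesothelium as not assessable. The same reasoning favors EMCN over KDR, which can fail while vessels persist. ACTA2 should remain usable, as should TAGLN and POSTN.

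These expectations have only qualitative support. Test your final criteria on blinded controls, and revise any that call them abnormal.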